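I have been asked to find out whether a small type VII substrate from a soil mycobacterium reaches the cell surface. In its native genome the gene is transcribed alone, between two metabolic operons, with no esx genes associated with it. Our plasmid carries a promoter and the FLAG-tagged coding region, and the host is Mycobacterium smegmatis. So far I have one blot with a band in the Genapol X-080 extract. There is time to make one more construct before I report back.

I need a strain that makes this protein but cannot export it, so that I can see how much the detergent pulls out regardless. Ordinarily I would mutate the secretion motif. When does that go wrong? A substrate encoded behind its own esx pair can vanish from the medium after a motif change while remaining fully extractable, possibly because the Esx proteins supply targeting information. The evidence for that is narrow, but with such a construct I would delete the pair.

My gene has no associated pair, either at its native locus or on the plasmid. There is nothing to delete, and motif mutations do keep some substrates off the surface. I will make the usual mutant.

First, I will change the motif tyrosine to alanine, keep the promoter, ribosome-binding site and tag as they are, and sequence the insert.

Second, I will grow both strains together and blot matched amounts of whole cells, supernatant, detergent extract and extracted pellet. My claim concerns the surface, so the extract is the lane that matters most.

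Third, I will check that the mutant makes enough protein for an empty extract to mean something. It need not accumulate extra, since blocked substrates often do not.

Fourth, I will probe a cytoplasmic marker to detect lysis, and a native surface protein to show that extraction and general export work in both strains.

Fifth, I will accept the control if the tag is present in cells and missing from both extract and supernatant. Should an extract band remain, I would test a mutant of the responsible secretion system before interpreting it.

Finally, I will immunostain intact bacteria, because an extractable protein is not necessarily accessible from outside. I can order the mutagenesis primers today.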